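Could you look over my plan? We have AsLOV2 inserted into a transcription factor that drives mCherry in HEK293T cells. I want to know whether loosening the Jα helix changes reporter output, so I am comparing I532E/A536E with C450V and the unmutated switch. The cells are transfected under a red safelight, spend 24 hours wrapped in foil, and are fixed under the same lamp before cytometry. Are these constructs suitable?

Yes. These mutants can mislead during hours of blue illumination, when both may still switch tenfold or more and Q513L is the better first dark-state control. Reports on that differ between labs, so check with paired lit and dark wells if you ever add illumination. Your cells stay in foil until fixation, so nothing drives residual switching.

Go ahead as planned. Subtract the autofluorescence of plain cells and compare each mutant with the unmutated switch across replicate transfections. Describe the differences as effects of the mutations on activity in darkness.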